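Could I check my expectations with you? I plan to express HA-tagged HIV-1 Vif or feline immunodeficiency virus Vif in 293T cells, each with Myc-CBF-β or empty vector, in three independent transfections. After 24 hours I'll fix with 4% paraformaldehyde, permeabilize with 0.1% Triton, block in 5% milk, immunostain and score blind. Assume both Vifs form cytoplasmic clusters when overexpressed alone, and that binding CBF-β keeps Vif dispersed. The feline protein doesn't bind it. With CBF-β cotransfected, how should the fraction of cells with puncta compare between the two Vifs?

Under the stated assumptions, dispersal depends on binding. CBF-β should shift HIV-1 Vif from clusters into soluble complexes, while feline Vif has no equivalent route. The question is whether staining would report that difference faithfully.

Paraformaldehyde followed by mild Triton is a standard method for proteins in cultured cell monolayers. It relies on rapid penetration, protein groups that can be cross-linked, and epitopes that remain accessible. These samples meet those conditions: 293T monolayers are thin, both Vifs contain reactive residues, and HA staining tolerates fixation well. Fixation can alter some dynamic condensates, but to create or erase this comparison it would have to redistribute most of the protein in a way that depended on both Vif type and CBF-β. Nothing here suggests that, and each Vif has its own identically processed empty-vector control. Milk is added after fixation, and its usual problems with phosphoepitopes and biotin detection do not apply to ordinary HA and Myc immunofluorescence.

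Expression balance could affect the size of the difference. CBF-β stabilises HIV-1 Vif, and cells with abundant Vif but little CBF-β may retain puncta. However, the stabilised protein is largely the bound, dispersed form, and cotransfected plasmids usually enter the same 293T cells. This should leave some residual puncta without abolishing the effect. Scoring HA and Myc double-positive cells in the cotransfections limits the dilution.

With CBF-β cotransfected, the fraction of cells with puncta should be clearly lower for HIV-1 Vif than for feline Vif. HIV-1 Vif should become mostly diffuse relative to its empty-vector control, while feline Vif should remain about as punctate as it is alone.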